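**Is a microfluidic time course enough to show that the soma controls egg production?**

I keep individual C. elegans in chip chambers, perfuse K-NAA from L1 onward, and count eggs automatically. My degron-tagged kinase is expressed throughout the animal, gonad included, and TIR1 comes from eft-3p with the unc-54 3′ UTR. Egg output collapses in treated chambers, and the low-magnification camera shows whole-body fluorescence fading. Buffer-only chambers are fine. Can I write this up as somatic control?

**Best answer:** Not yet, because whole-body fluorescence cannot tell you whether the germ cells kept their kinase. That driver can deplete germline protein substantially, which could itself stop egg production. Evidence is limited to one target with long exposure, and other groups' experience varies, so find out what happens in your chip.

Recover worms at the scoring age and put them on a confocal. Choose the central gonad plane by an independent germline marker, then average the kinase signal in roughly three distal patches. Subtract the signal of untagged worms with the same driver and marker. Divide by the similarly corrected signal of tagged worms with no TIR1. That gives the fraction left. Include buffer-only worms as test samples, since TIR1 can act without auxin.

Next, load sun-1p::TIR1 worms for germline-only depletion, plus ges-1p and lim-7p worms for intestine and sheath, and measure them all likewise. Fewer eggs with sun-1p indicates a germline role. Fewer eggs after somatic depletion, with germline kinase intact, supports your claim. Germline-restricted versus whole-animal RNAi provides an independent check.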